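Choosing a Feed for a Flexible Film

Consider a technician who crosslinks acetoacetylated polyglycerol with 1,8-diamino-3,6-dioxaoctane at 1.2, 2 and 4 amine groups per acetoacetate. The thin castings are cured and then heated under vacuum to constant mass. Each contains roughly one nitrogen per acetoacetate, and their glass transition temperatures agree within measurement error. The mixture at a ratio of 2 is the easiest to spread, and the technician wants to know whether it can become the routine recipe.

Adopt the ratio of 2 and strip off the surplus as usual. Excess feed becomes a concern when a singly attached diamine can curl back onto its own enamine, as 1,3-diaminopropane apparently does, forming a six-membered aminal that lowers Tg by displacing crosslinks. Here eight atoms separate the nitrogens, so the ring would have 8 + 3 = 11 members and is unfavorable. Transamination can therefore convert pendant amines into bridges while the spare diamine evaporates. The matching Tg values are the expected plateau, and ease of spreading can decide the recipe.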